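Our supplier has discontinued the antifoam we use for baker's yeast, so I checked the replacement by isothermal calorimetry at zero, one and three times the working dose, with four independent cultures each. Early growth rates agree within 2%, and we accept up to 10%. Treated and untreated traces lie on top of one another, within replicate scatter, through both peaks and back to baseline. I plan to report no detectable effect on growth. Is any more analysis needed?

Your reading is sound, and an ordinary comparison of rates will finish the job. Matching early rates give false comfort when an additive acts on a later metabolic phase, or moves maximal rate and nutrient affinity in ways that initially cancel. Either would make the traces separate as nutrients ran down. Yours coincide through both peaks to the end, so separate fits for each phase have no hidden difference to explain.

For each culture, take the slope of the natural logarithm of baseline-corrected heat flow against time, over the same exponential window. Express the mean at each dose as a ratio to the untreated mean, and calculate its confidence interval from the independent cultures. If the intervals lie between 0.90 and 1.10, the replacement meets your criterion.

Put those ratios in the report with a figure of the full overlaid traces. State that you detected no effect on growth at up to three times the working dose under these conditions, and go ahead with the substitution.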